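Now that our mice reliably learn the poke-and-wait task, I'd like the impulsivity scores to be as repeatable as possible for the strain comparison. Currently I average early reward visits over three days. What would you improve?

I'd first add false starts, where the mouse withdraws and re-pokes before the cue, as a main score alongside early reward visits. Visits catch only the failures that end at the reward port, while false starts can be several times as common, giving steadier counts. That may not hold for your mice, so check how often they occur. Count them per trial, allowing several in one trial. If withdrawal ends the trial, use the proportion of initiated trials aborted instead. Log every entry and exit, ignore gaps under about 100 ms, and check that cutoff against video in each strain.

Use the same mix of unpredictable delays for everyone, chosen so that roughly 20 to 40% of holds fail, leaving room for differences either way. Analyze short and long delays separately, fixing the split beforehand, since easy trials can dilute a difference. Pool about five sessions after performance levels off, aiming for at least 300 trials per mouse. Analyze a fixed number from the start of each session to limit satiety effects. If strains end up experiencing different delays, a survival analysis of time to withdrawal is better, with completed holds censored at the cue.

Keep testing time, box and restriction level consistent, balance strains across boxes and running order, and change cages after testing. Record trials started, response latency and general activity too, so you can recognize differences in motivation, speed or restlessness.

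Before the main comparison, run two five-day blocks and calculate each score's intraclass correlation within strain. Around 0.7 or higher is good enough, and beyond that, extra mice will usually help more than extra sessions.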